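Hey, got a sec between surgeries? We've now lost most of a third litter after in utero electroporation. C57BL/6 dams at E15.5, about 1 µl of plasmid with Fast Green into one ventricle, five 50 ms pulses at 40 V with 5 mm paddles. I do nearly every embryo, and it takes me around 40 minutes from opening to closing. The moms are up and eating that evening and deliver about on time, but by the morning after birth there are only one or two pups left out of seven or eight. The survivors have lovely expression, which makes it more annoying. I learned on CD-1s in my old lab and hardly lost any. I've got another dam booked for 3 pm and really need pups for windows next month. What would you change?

My best bet is that the dams are eating or neglecting the newborns, which B6 mothers do much more than CD-1s, so I'd foster and shorten the surgery.

For 3 pm:

- Do only three or four accessible embryos, skipping those nearest the cervix, and aim for 20 to 25 minutes.
- Keep the dam warm and the horns wet with warm saline, and give full analgesia.
- Try 35 V with the paddles clear of the placenta, since you have expression to spare.

For the birth:

- Line up a CD-1 foster due a day or two earlier. Transfer pups promptly, rubbed in her bedding, and reduce her own litter.
- If there's no foster in time, provide nesting material and a hut, and avoid cage changes from E18 to about P4. Book proven mothers in future.

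Count pups at birth, quietly under red light. Live pups that vanish or lack milk spots point to mothering. Stillbirths, or fewer pups than you counted embryos, point to handling or voltage. If you miss the births, check one litter at E18.5.

For next month's windows, order timed pregnant CD-1s today. They can foster, or you can electroporate them if the background isn't essential. Crossing CD-1 females to B6 males gives you pigmented pups with good mothers.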